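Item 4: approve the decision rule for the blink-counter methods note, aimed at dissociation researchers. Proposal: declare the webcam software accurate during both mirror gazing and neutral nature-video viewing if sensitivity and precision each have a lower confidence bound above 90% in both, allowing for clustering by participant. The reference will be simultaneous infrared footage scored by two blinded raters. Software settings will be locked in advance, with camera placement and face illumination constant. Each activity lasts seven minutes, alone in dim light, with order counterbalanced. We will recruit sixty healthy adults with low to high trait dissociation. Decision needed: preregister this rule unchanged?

A blink made while staring at one's own face may differ from one made while following scenery. Mirror gazing could bring long stares, partial closures and drooping lids, so accuracy in one activity cannot stand in for accuracy in the other. The rule already respects this, since each activity must pass separately on both missed and spurious blinks.

Could the images differ for more mundane reasons? A screen ordinarily casts changing light that a mirror does not, but face illumination and camera placement are held constant. The infrared reference should remain readable in the dim room, and two blinded raters give it independence from the software.

Is the seventh minute like the first? Perhaps not, as eyes dry and attention drifts. But the validation covers the whole exposure, so late errors count against the software, and counterbalancing keeps fatigue from falling mainly on one activity.

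People are not interchangeable either. Frequent blinkers contribute more events, and eyelid shape or glasses could concentrate errors in a few participants. Allowing for clustering means that such unevenness tends to widen the intervals and make passing harder. Recruitment also spans low to high trait dissociation, so the people of most interest to readers are represented. A pass would not guarantee accuracy for every individual or for patients, but the rule promises neither.

Does passing twice mean performing equally twice? No, because sensitivity could be 93% in one activity and 98% in the other, which might matter to someone studying a small difference in blink rate. That would call for an equivalence test if the note claimed identical performance. It claims only that a stated standard is met in each, and the estimates will be there for readers to compare.

Finally, requiring all four bounds to clear 90% does not inflate the chance of a false pass, so no multiplicity correction is needed, and locked settings prevent tuning to the result. The evidence to be collected matches the claim to be made. Preregister the rule unchanged.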